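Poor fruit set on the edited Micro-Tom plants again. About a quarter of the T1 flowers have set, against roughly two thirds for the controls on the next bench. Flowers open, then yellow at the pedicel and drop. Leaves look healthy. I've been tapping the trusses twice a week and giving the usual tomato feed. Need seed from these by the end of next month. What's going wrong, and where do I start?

My best bet is that the edited plants make or release too little good pollen, either because of the edit or as a legacy of tissue culture. Yellowing at the pedicel is typical of unfertilised flowers. Next I'd suspect a hotter or more humid bench, and then a female defect. Feed is unlikely, given the healthy leaves and better controls.

Start by vibrating a few freshly opened flowers from each group over a dark surface in late morning. If the edited ones shed little, squash an anther in Alexander's stain or acetocarmine. Plenty of plump, stained grains suggests a release problem, while shrivelled ones mean failed development. Compare the results with each plant's genotype, since poor set confined to homozygous or biallelic plants implicates the edit. If a whole family has thick leaves and oversized pollen, check for tetraploidy, which is common after tomato regeneration, and favour another line.

Today, intermingle the two groups and put a thermometer at flower height. Aim for 22 to 26°C by day, about 18°C at night and 60 to 70% humidity. Replace the tapping with a few seconds of an electric toothbrush on each truss daily, because twice a week misses many flowers at their best. If pollen is trapped, slit the anthers and apply it by hand.

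This week, also make about ten crosses in each direction with the controls, emasculating just before the flowers open. If control pollen restores set, the problem is on the male side. If it fails while edited pollen works on controls, it is on the female side. The successful crosses are also your fallback, as you can recover homozygotes from their selfed progeny.

Pollination to ripe fruit takes roughly six to eight weeks, so keep every fruit already set. You can harvest at first colour and still get good seed. Cut one of the oldest open now, though, because Micro-Tom can set seedless fruit.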